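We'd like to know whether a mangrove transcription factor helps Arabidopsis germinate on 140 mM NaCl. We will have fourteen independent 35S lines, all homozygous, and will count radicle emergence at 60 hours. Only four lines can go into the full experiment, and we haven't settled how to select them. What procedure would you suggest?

Segregating seed that lacks the transgene would be most people's worry, but homozygous lines dispose of that.

What you must decide is the condition in which to judge them, because the challenge you apply can also act on the gene you're testing. Stress sometimes changes transcription or speeds RNA decay. If you chose on plain agar and salt then stripped away the mangrove transcript, you could miss real protection. How commonly 35S lines behave this way is unknown.

Sow all fourteen and wild type with and without 140 mM NaCl, and extract RNA at 60 hours from at least three independent pools each. Subtract the mean Ct of salt-stable references from the transgene Ct. A ΔCt that rises by one cycle on salt means that about half the transcript remains, though you should weigh that against replicate scatter. Take forward the four with the lowest ΔCt on salt, and report their retention with the germination counts.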